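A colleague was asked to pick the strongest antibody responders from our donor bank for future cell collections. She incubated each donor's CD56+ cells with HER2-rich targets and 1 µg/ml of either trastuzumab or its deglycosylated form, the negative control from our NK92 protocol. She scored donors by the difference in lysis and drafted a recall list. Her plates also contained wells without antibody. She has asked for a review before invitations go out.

Donor CD56+ cells can kill through a deglycosylated antibody that appears inactive in both NK92 and FcγRIIIa-binding assays, because they are much more sensitive. Expect its curve to lie roughly 200-fold to the right of the parent's. At 1 µg/ml, the parent has long since plateaued, while the control may have climbed to about 40% of the parent's lysis.

Her score therefore risks subtracting part of the response she wants. A particularly sensitive donor could respond strongly to both preparations and fall down the list, so the invitations should wait.

She should rescore each donor as specific lysis with trastuzumab minus specific lysis with effectors and targets alone. The deglycosylated wells should get the same correction and their own column. She should then titrate both preparations from 0.0001 to 1,000 ng/ml for the candidates and compare the parent's EC50 and maximum. Where the control never plateaus, she can report its top-dose lysis and shift at equal lysis. Calling any of that signal Fc-independent would require a separate test, such as F(ab')2 fragments.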